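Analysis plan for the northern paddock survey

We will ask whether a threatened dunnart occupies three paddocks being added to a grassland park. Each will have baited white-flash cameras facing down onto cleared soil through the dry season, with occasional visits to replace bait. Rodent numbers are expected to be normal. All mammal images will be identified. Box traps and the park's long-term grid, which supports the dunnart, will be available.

Before interpreting any paddock, we will measure each device's rate of detecting this dunnart on the long-term grid. Images of other mammals cannot supply that rate. Cameras like ours can beat traps for some dunnarts, yet confirm the Julia Creek dunnart roughly an order of magnitude less often, and laboratories' results do not all agree.

Traps and cameras will alternate in short blocks with bait of matching age. The rate p will be independent target detections divided by functioning device-nights, with camera events at least ten minutes apart. For n device-nights, we will report P = 1 − (1 − p)^n, recalculated with ambiguous images included and excluded, and at the count's Poisson confidence limits. Recaptures or lower paddock densities can make P too high.

If cameras clearly trail, we will trap the paddocks in repeated sessions. If they lead, we will retain them, and if the rates match, we will use the cheaper device. Any paddock without a record will be classed as inconclusive while P remains below our chosen threshold of 0.95.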